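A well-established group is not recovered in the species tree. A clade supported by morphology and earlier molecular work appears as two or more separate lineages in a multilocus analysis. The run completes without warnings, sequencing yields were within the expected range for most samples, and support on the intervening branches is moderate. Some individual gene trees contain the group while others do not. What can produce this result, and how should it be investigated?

The likeliest cause is a few problem samples, either poorly recovered, contaminated or mislabelled. Next come gene tree error and paralogy, followed by real discordance from incomplete lineage sorting or introgression.

Start by checking the rooting and identifying which taxa break up the group. Compare their locus counts, sequence lengths and heterozygosity with the rest, since normal read yields can hide poor recovery. Short, sparse sequences suggest a data shortage, while excess heterozygosity or near identity to an unrelated sample suggests contamination or a swap. Check barcodes and vouchers, then rerun without the suspects. If the group returns, re-extract or replace them.

Otherwise, inspect alignments from conflicting loci, remove fragments and suspect paralogs, and prune abnormally long branches with TreeShrink. Avoid filtering so hard that most taxa disappear from each locus. Compare weighted ASTRAL with concatenation. Recovery only by concatenation suggests weak or sparse gene trees, while recovery only by ASTRAL suggests lineage sorting or a few dominant loci. If loci lack roughly 80% or more of the taxa, scattered across the tree, compare Asteroid, unweighted ASTER (the newer ASTRAL) and ASTRAL-III, since such sparsity can mislead weighted ASTRAL and, when more extreme, ASTRAL-III too.

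Finally, examine quartet frequencies on the intervening branches. Values near one third each mean the relationship is unresolved, and clearly unequal minority frequencies justify D statistics to test for introgression. If verified samples and informative loci consistently reject the group, it may really be non-monophyletic, particularly if earlier support came from organellar genes or convergent characters.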